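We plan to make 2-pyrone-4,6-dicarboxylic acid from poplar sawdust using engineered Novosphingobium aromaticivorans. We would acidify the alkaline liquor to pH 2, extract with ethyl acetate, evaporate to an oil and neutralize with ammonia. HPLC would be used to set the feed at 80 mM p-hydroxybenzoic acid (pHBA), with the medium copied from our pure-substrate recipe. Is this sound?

The HPLC figure counts only pHBA, whereas every extracted acid consumes ammonia. So record base demand: feed ammonium equals moles of ammonia added divided by volume. Your route can leave four ammonium ions per pHBA, giving 320 mM where your recipe assumes 80. Such concentrated feed can convert poorly, possibly because of ammonium or co-extracted organics.

Total the reactor's ammonium, treating 100 mM as a rough warning, and try dilutions. If those yield too little product, try pH 5.5 extraction with water back-extraction, which brings the ratio near one, though better conversion at equal strength is unproven.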